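When a signal needs two things to happen, its absence cannot tell you which one failed. Take BioID, where an enzyme attaches biotin to surrounding proteins. A protein has to be close, but also chemically receptive. Some real neighbours barely register, perhaps because they offer few accessible lysines.

Or take kidney cells on a chip, monitored through the protein KIM-1 in their outflow. They have to be injured, but must also express and shed that protein. Certain compounds kill them with no rise in it, possibly by suppressing shedding, even though a control drug works perfectly.

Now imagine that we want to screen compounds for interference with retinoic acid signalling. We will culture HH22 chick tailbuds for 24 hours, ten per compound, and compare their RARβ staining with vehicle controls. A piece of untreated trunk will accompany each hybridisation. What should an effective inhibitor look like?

Again two things must happen, and either can leave a blank: cells must signal, and they must express our chosen gene. RARβ in the late tailbud resembles the unreceptive neighbour, staying faint amid real activity, while the trunk reassures us just as the control drug does. Expect pale treated explants beside pale controls, and good inhibitors thrown away.

So screen with Crabp2, which reveals signalling in this tissue. Its DR1/DR2 response elements may be the reason, though that is unproven. First establish that it responds in your own tailbud explants. Both 5 µM RAR and RXR antagonists and 1-10 µM disulfiram should reduce staining relative to vehicle controls developed alongside them.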